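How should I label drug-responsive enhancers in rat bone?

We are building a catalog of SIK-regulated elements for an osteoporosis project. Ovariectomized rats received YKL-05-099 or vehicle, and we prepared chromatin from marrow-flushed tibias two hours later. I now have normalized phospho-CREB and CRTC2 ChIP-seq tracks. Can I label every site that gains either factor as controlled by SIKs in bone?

That catalog could assign sites to bone SIKs when they actually respond to extra parathyroid hormone (PTH). YKL-05-099 can increase PTH in mice, and bone responds strongly to that hormone. Findings differ among groups and may not extend to rats, so test yours.

Bleed dosed rats at intervals between half an hour and a day, including one, two and three hours. Measure PTH itself, plus any hormones that suppress your genes of interest. Steady calcium is insufficient reassurance.

Next, add a chemically unrelated inhibitor such as SK-124, verifying that it recruits CRTC2 without moving PTH. Include each vehicle and a PTH-injected group. Work out their timing in tibia, because the brief kidney response may not predict bone.

Calculate treated/vehicle normalized density for both factors at every site, flagging weak raw baselines. Label gains common to both inhibitors "probably on-target." Label gains seen only with PTH and a PTH-elevating drug "probably hormonal." Those labels remain tentative until you block PTH signaling, which should erase the second class and spare the first.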